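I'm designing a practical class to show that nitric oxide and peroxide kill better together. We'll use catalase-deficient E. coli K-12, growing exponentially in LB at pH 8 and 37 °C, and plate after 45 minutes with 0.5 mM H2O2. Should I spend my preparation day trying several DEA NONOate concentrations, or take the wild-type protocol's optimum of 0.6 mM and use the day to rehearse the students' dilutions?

That optimum belongs to cells containing a target that yours lack. When an agent has several effects, its best dose is a compromise among them. Remove the target that rewards a high dose, and you may be left paying the costs of that dose with none of the benefit.

For NO, the reward is catalase inhibition, which is nearly complete at 0.6 mM donor. NO also promotes peroxide damage by stopping respiration, but that takes only about 0.03 mM, and adding more cannot stop it further. Meanwhile, abundant NO protects against peroxide, possibly by binding iron. Your students would probably count similar numbers of colonies with and without donor, and go home believing that the two agents don't cooperate in this strain.

So spend the day on concentrations, and go downward, because excess NO hides the sensitization that remains in a catalase mutant. Try 0, 0.06, 0.15 and 0.6 mM donor against 0, 0.25, 0.5 and 0.75 mM H2O2. Use the tubes, volumes and buffered medium that the class will use, since pH and gas loss alter NO exposure. Choose a pair for which combined survival falls well below the product of the two single-agent surviving fractions. Your likeliest choice for the handout is 0.06 mM donor with 0.5 mM H2O2.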